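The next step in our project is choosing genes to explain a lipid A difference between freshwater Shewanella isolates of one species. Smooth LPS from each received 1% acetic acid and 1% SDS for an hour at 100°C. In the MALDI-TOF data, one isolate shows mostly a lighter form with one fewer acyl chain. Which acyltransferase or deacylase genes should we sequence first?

**Establish the phenotype before choosing genes.** Your spectra describe only the lipid A that was released. If this isolate resists hydrolysis, the lighter form could be a minority component, and you would be seeking a gene for a preparation artifact. Peak quality cannot settle this, since uncleaved LPS gives almost no signal.

1. Set aside spare LPS and a day or two. Repeat the original treatment on a small portion from each isolate, alongside a strain that cleaves reliably.
2. Make the decisive check by SDS-PAGE with silver staining. Load treated and untreated material equally, with a tenfold dilution of the untreated sample beside them. A treated ladder weaker than that dilution indicates approximately 90% cleavage or more. Isolates that lose their ladder need no stronger treatment.
3. Where the ladder remains, use 2% acetic acid and 2% SDS at 100°C, withdrawing gel samples hourly for about four hours. If necessary, repeat with both at 4%. Resistance can demand something like four times the original strength and duration.
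4. Prepare the main sample with the least severe treatment that removes the ladder, and acquire a new spectrum.
5. If you changed conditions, purify LPS again and hydrolyze it in 1 M (6%) acetic acid at 100°C for 1.5 to 4 hours. Agreement between methods supports the profile.
6. Look for missing acyl chains, phosphate (80 Da) and aminoarabinose (131 Da). Both acid methods could strip the same groups, so also expose an easily cleaved isolate to the standard and stronger treatments. Any loss that appears only under the stronger one is chemical. Document the conditions for every isolate.

Move on to candidate genes if the acylation difference survives these checks. Resistance is poorly documented and its cause is unsettled, so let the gel decide whether it applies to your isolate.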